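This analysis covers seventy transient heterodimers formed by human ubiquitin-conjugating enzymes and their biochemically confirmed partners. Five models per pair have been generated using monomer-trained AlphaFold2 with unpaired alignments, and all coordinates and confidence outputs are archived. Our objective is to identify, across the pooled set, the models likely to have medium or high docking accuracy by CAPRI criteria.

Interface energy will be the primary classifier, because confidence scores, including interface pLDDT, distinguish medium-accuracy poses from incorrect ones less well. Every model will undergo Rosetta FastRelax with unramped backbone and side-chain coordinate constraints to relieve clashes. We will then calculate cross-interface binding energy (InterfaceAnalyzer, REF15), provisionally accepting values at or below −16 Rosetta units. High confidence will strengthen a call, but intermediate confidence will not reverse it. Because results vary among laboratories, we will first compare energy with confidence and recalibrate the threshold on related complexes of known structure.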